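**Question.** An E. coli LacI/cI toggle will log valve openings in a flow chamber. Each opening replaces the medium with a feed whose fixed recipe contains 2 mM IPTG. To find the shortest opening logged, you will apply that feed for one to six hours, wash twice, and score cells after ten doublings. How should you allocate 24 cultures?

**Model answer.** Leftover reporter might seem likely to imitate memory, but ten doublings dilute it about a thousandfold.

More interesting is that a limit is being measured at a single input strength. This misleads when responses below threshold are declared impossible although a stronger input is available. With toggles, extra IPTG can shrink the minimum from hours to about half an hour, and it might do so in this strain.

However, the chamber only ever delivers 2 mM. Faster switching at 10 mM could not change which openings are logged, so all the cultures belong at the feed concentration. Run six hourly durations, an uninduced control and a continuously induced control from each of three independent colonies. Report the shortest opening reliably recorded at 2 mM, with its switched fraction.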